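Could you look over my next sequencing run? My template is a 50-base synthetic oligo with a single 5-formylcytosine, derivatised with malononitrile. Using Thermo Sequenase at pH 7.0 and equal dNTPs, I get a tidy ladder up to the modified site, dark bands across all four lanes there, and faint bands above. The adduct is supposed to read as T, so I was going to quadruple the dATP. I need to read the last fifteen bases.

Put dGTP in fourfold excess instead: 150 µM against 37.5 µM dATP, with the other two at 75 µM. Your enzyme can place A or G opposite the adduct, and bands shared by all lanes are what you would expect when it pauses after A.

Borrowing the preference of the related KlenTaq, the share receiving A is roughly 1.7[dATP]/(1.7[dATP] + [dGTP]). Your proposal would raise that from around 60% to 85%, whereas mine lowers it to around 30%. Those are insertion estimates, so don't expect them to match the stalled fraction.

Give 2 U enzyme two hours at 60 °C with 3 pmol primer and 4 pmol oligo in 10 µL. For the A, G, C and T tubes, use the corresponding ddNTP at 1.125, 4.5, 2.25 and 3 µM. Include a terminator-free tube to see how much pausing survives.

The adduct may now resemble C because it accepts some ddGTP. To identify it, run another tube with 112.5 µM 3,7-dideaza-ddATP and look for a strong band exceeding the terminator-free background.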